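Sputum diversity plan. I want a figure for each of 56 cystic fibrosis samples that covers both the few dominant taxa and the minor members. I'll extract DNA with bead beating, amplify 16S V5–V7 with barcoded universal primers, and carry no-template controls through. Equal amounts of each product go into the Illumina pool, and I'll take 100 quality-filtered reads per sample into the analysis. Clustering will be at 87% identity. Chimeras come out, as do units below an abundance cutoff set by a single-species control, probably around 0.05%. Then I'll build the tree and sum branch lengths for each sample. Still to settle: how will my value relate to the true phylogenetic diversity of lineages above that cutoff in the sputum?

Let's follow a minor lineage through the procedure. Bead beating opens tough cells and also shears DNA, but a V5–V7 amplicon is short enough to survive. The primers may miss some lineages, and reagents may add others, although bacteria-rich sputum and our no-template controls make contamination a smaller concern. An extraction blank would cover the beads and kit. Equal pooling balances samples without enriching rare members within them. Clustering at 87% merges close relatives, trimming twigs while keeping the deep branches, so it mainly defines our resolution.

Then we take 100 reads. One read is now 1% of the sample, twenty times our cutoff. A lineage at 1% has a 63% chance of appearing, one at 0.1% has about 10%, and one at 0.05% has about 5%. If a dominant organism makes up 90% of the sample, we have only about ten reads for everything else. The cutoff removes nothing when applied within those 100 reads, and applying it earlier cannot make us sample the rare lineages.

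Could the missing lineages contribute little branch length? That would require them to be close relatives of the dominant taxa. In this sputum, minor members commonly span several phyla, and summing branch lengths gives each full credit however rare it is. The loss should be substantial, and equal depth won't equalise it, because the most dominated samples lose the most.

Our value will therefore underestimate the true diversity above 0.05%, plausibly severalfold in dominated samples. It will mostly reflect lineages above a few percent plus chance encounters with rarer ones, and may misrank samples. We need about 6,000 reads for a 95% chance of seeing a 0.05% lineage once, and roughly 20,000–50,000 to apply that cutoff sensibly. We should keep that many, use a common depth and check that the branch-length rarefaction curves level off.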